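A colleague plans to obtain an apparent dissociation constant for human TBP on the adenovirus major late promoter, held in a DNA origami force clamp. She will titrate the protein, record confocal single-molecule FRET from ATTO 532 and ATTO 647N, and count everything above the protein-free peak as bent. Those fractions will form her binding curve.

That count could distort the constant. With TBP, these clamps show extra density at efficiencies of 0.4–0.5 that free duplexes lack, and whether it represents bending is unsettled. Her protein-free sample cannot expose it. She should first measure the same labelled promoter as a free duplex, with and without TBP. If the density is missing there and steady across her protein-containing clamps, a workable fit uses unbent and bent Gaussians plus a fixed-area middle one. She should then report that component separately and build her curve from the areas, as bent/(bent + unbent).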